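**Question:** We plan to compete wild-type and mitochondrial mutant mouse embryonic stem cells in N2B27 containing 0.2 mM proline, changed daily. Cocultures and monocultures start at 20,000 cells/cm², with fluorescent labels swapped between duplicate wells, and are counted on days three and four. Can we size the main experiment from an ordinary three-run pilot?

**Best answer:** Label toxicity is the usual concern, but your swap covers it.

You are measuring a treatment under a fixed ration, where unnoticed underfeeding can change the effect. Mouse pups separated from their mothers and weaned early look stressed on recovery gel but nearly normal on moist chow, possibly through malnutrition.

For that to matter, food must run short. In this assay, crowded cells probably exhaust proline, leaving on the stress response that saves losers and shrinking the measured effect. Your sparse seeding and daily feeding are already the recommended conditions.

So yes, go ahead. Results differ between labs, so confirm from those pilot counts that mutants expand less in coculture than alone. Then use that difference and its between-run variation in your usual power calculation.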